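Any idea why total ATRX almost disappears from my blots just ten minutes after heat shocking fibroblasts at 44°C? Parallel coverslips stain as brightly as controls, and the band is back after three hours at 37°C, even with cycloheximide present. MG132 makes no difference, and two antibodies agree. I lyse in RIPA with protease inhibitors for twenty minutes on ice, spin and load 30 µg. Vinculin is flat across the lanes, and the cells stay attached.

My best bet is that ATRX is in the pellet you discard. Heat shock makes many nuclear proteins temporarily insoluble, and RIPA extracts chromatin-bound material incompletely. Unchanged staining and recovery without protein synthesis both suggest that the protein is there throughout, while the MG132 result also argues against degradation. Vinculin stays soluble, so it would not reveal the loss.

To check, take control, shocked and recovered cells, and lyse one dish of each directly in 2% SDS with 50 mM Tris. Sonicate until no longer viscous, measure protein by BCA, then add reducing sample buffer and heat at 70°C for ten minutes. Process duplicate dishes in RIPA as usual, but keep the pellets and sonicate them in the SDS buffer, matching the supernatant volume. Load equal cell equivalents of the fractions, with histone H3 or lamin B1 to confirm pellet recovery.

I would expect constant ATRX in the whole-cell lysates and a reversible shift into the pellet. If so, use direct SDS lysis for total ATRX from now on.

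If the band is still missing, the aggregates may be resisting SDS. Include the wells in your transfer to look for trapped signal, and try 8 M urea with SDS and fresh DTT at room temperature. A 3–8% Tris-acetate gel helps with a protein this large.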